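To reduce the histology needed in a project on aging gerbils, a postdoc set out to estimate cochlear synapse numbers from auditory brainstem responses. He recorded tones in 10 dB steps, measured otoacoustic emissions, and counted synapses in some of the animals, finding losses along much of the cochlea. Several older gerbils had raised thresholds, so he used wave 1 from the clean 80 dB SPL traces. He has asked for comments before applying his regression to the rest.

The cleanest trace may not be the most informative one. In mice with similarly extensive loss, wave 1 at 60 dB SPL predicts synapses better than either the 80 dB amplitude or growth slopes, despite uneven outer hair cell health. It also rivals the best envelope following response. The reason is unsettled, though loud tones do recruit distant cochlear regions.

Whether gerbils share that optimum needs checking, and he can do so without new animals. First, he should confirm that the least sensitive ears show a measurable peak at 60 dB, planning more averages if necessary. Next, he should fit count = b0 + b1 × amplitude separately at 60, 70, and 80 dB, pairing each tone with its cochlear location. Finally, he should compare root-mean-square errors by repeated ten-fold cross-validation, never dividing a gerbil between folds and picking the level from training data.

I would accept the resulting equation if it improves on both the average count and an emissions-only regression, with no residual trend across thresholds or frequencies.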